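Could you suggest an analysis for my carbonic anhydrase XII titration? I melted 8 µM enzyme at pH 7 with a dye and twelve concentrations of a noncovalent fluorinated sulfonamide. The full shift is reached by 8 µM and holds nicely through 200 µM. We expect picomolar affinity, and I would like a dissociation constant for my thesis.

Your estimate should rest on two points: the ligand-free melting temperature, T₀, and the Tm at one equivalent. Equilibrium theory predicts further stabilization with excess ligand, so your flat stretch departs from the model, perhaps through slow dissociation. Including it would understate affinity, since the Kd inferred from a given Tm scales with free ligand.

First verify the active enzyme concentration and add doses between 4 and 16 µM. At the first saturated dose, solve Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku). Lt and Pt are total ligand and protein, and Ku is the unfolding constant at Tm, calculated from T₀ and fixed values of the unfolding enthalpy and heat capacity change. Extrapolate to your reporting temperature with the binding enthalpy. Show the later doses without fitting them.

Next, weaken binding by repeating at pH 5, with unfolding parameters for that buffer. Divide each Kd by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), where pKs belongs to the sulfonamide and pKz to zinc-bound water. The approach is empirical and sparsely tested, so call your value unconfirmed unless these intrinsic constants match within about twofold.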